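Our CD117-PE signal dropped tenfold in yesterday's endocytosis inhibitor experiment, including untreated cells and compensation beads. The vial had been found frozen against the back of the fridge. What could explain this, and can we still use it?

Freezing has almost certainly damaged the conjugate, and I'd replace the vial. PE is a large fluorescent protein that can denature and aggregate when frozen. Compensation beads bind the antibody regardless of CD117 expression, so their matching drop rules out your inhibitors or the cells as the main cause.

The only other serious candidates are changed cytometer settings or a dilution mistake, and you can separate these in about an hour:

1. Compare yesterday's PE voltage or gain with your last good run, and run the instrument QC beads. If those are also dim at the usual settings, ask the facility to check the laser and filters.
2. Stain compensation beads with another, properly stored PE antibody that they can capture. Normal brightness clears both the beads and the instrument.
3. Alongside it, stain beads with a fresh dilution from the frozen vial. A signal that is still low confirms damage, while recovery points to yesterday's staining.

I wouldn't try to make up the difference with more antibody. After a tenfold loss, poorly fluorescent molecules may compete with intact ones for CD117, and aggregates can add background. Spinning removes aggregates but won't restore brightness.

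Plan to repeat yesterday's experiment. If the untreated cells were still well separated from unstained ones, the trends may help you choose doses, but I wouldn't report the values or pool them with earlier runs.

If you need to run before the replacement arrives, borrow the same clone on another bright fluorophore such as APC, or use unconjugated anti-CD117 with a fluorescent secondary. Stain on ice to limit internalisation and make new compensation controls.

Titrate the new vial on untreated cells, then keep it in a dark box at 2 to 8 °C, away from the back wall. Test anything stored beside the old one too, especially PE, APC and their tandems.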